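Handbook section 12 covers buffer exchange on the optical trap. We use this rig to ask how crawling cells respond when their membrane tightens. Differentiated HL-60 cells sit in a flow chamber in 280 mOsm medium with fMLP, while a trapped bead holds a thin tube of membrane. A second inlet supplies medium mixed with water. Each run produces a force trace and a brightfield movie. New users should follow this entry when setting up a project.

1. Prepare several inlet solutions, such as 140, 105 and 70 mOsm, because tension does not follow dilution proportionally. These cells can compensate for half-strength medium, while quarter strength should raise force and abolish polarity.
2. For medium volume V and target osmolarity C, add water equal to V(280/C − 1). Match fMLP across inlets so that switching leaves stimulation unchanged.
3. Run an isotonic exchange first, since flow itself can displace the bead.
4. Watch the movie at each dose. Fronts that keep advancing suggest that the shock is being buffered.
5. With flow stopped, pull fresh tethers from each cell before and about five minutes after exchange, so that it serves as its own control. Exclude multiple tethers, whose forces add, and those older than 15 seconds, which accumulate actin.
6. Use the weakest dilution that consistently raises static force, because harsher ones bring more side effects.
7. Repeat this calibration whenever cells, medium or timing change. The half-strength plateau rests on little data, the exact threshold is unknown, and laboratories report mixed outcomes.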